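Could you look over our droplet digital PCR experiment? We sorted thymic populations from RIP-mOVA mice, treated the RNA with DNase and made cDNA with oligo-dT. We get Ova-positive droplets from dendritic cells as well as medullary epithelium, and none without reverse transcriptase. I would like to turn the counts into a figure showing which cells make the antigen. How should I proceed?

Resolve the strands first. Oligo-dT also copies polyadenylated antisense RNA, which lights up droplets just as message does. This may explain why RIP-mOVA appears broadly positive while RIP-OVAhi, with the same promoter, shows signal only in mature medullary epithelium. Every line needs its own check.

Run three reverse transcriptions per population: reverse primer for sense (S), forward primer for antisense (A), and no primer for background. Validate their specificity, subtract background, and plot S and S/(S+A). Until then, leave open whether your dendritic cells make ovalbumin.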